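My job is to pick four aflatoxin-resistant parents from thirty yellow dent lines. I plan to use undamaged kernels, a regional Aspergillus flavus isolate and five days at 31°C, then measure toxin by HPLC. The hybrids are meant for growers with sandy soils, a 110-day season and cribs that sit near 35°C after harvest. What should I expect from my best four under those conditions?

I notice that I'd be comparing thirty different things at one customary setting, then using the answer at another. Each has its own working range, so a fixed setting flatters whichever ones it happens to suit.

I know this from mapping accessible DNA. Warming the tagging reaction improves promoter signal in fixed nuclei but reduces it in unfixed ones, possibly because they lack protective crosslinks. One temperature can't speak for both.

My kernels are alive, so the incubator sets their performance as well as the mould's. I could be selecting lines whose defences work only in moderate warmth, and spend seasons crossing them for nothing.

In maize that risk is real: a line that resists at 31°C can match a susceptible one at 35°C, where the fungus still makes plenty of aflatoxin. The evidence is too thin to tell me how many of mine will fail.

So I'll screen all thirty at 31°C, then retest a generous shortlist at 31°C and 35°C side by side, three replicates, twice. My checks must separate at 31°C, but I'll keep the hot run even if they converge. I'll take the four with the lowest worst-case means.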